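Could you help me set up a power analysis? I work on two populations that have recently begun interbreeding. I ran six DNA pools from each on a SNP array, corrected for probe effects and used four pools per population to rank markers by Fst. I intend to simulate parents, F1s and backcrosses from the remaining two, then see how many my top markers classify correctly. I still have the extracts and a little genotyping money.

Spend that money on individually typing the members of a few pools, ideally ones that did not calibrate the probes. Your reserved pools share any measurement bias, and even corrected pools can make populations look too distinct, perhaps because uncommon alleles escape detection.

Holding the comparison population constant, work out Fst from the individuals and from their pools, across the genome and across your panel. An excess of several percent at selected markers is plausible, with proportionally more genome-wide, but the evidence is narrow, so rely on your own figure.

Next, look up the real frequencies of alleles the pools called absent. Use them to choose ε, or begin with 0.025, and change 0 to ε and 1 to 1 − ε.

Then bring both populations inward. At each frequency f, sample Beta(kf, k(1 − f)) and retain the first result nearer than f to the other population. Work downward from k = 200 until panel Fst has shed at least the excess you found.

Generate your hybrids from these values, describing them as a cautious heuristic. To address marker selection bias as well, rerun everything with populations that had no role in the ranking.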